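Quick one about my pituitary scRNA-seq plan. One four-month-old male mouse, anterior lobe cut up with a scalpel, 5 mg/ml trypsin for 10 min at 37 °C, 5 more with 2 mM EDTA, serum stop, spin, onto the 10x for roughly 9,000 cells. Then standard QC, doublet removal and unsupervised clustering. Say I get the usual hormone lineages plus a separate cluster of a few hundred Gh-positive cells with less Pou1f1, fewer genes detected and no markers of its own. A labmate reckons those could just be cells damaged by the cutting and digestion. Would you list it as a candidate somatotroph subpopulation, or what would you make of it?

What stands out is that the cluster is defined entirely by things it lacks. A distinct somatotroph state would usually express something of its own. Fewer detected genes, less Pou1f1 and persistent Gh are just what you would expect from a poorly captured or leaking somatotroph. Gh is so abundant that it stays detectable after much of the RNA is gone, while a moderately expressed transcription factor drops out. Gh released from broken cells also enters other droplets, so some of these may not be somatotrophs at all.

Could your preparation produce a few hundred such profiles? Quite easily. That is only about 3–5% of 9,000 cells, and you are cutting tissue, digesting it warm for 15 minutes and loading it without a viability enrichment step. Standard QC removes the worst cells, but partly damaged ones often pass, and they cluster together because low complexity makes them look alike. Doublet removal does nothing about that, and one mouse gives you no check on reproducibility.

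So I think your labmate is probably right, and I would not list it as a candidate subpopulation. I would label it as low-complexity Gh-positive cells, probably technical, and check that your main results hold without it.

To see what happened, compare its UMI counts, mitochondrial fraction and intronic read fraction with those of the main somatotrophs. High mitochondrial or intronic fractions suggest cytoplasmic loss, while very few intronic reads suggest fragments or ambient RNA. Look at Fos, Jun and heat shock genes too, although their absence would not exclude physical damage. Then correct for ambient RNA, downsample to matched depth and see whether the Pou1f1 difference survives.

I would reconsider if Gh-positive, Pou1f1-low cells also turned up by in situ hybridisation in intact pituitaries from several mice, where dissociation cannot have created them.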